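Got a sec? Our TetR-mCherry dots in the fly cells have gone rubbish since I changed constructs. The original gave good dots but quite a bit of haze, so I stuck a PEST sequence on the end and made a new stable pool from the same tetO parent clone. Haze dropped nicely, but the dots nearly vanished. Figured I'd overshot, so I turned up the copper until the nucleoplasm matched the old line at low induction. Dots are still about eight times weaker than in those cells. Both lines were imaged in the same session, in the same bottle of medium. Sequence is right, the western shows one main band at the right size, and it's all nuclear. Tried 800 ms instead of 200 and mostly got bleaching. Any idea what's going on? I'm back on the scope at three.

Most likely the PEST is getting TetR degraded while it sits on the array. For a tight binder that acts as an extra off-rate, so fewer operators are filled at the same nucleoplasmic level. Turnover can also destroy protein before the mCherry matures, which takes tens of minutes or longer at fly temperatures, so some bound TetR may be dark. How much each contributes in your cells is uncertain.

For three o'clock, go back to the original line at 200 ms, using your lowest induction and an uninduced well, since metallothionein promoter leak is often enough. Pick the dimmest nuclei with clear dots. Longer exposure won't rescue the PEST line, as an eightfold dimmer dot needs about 64 times as long against that haze.

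To check, run both lines on one western at matched nucleoplasmic fluorescence, loading equal cell numbers. Similar amounts point to emptier operators, while far more PEST protein points to immature mCherry. If you have time today, give one dish about 20 µM MG132 for two to three hours after washing out the copper. Either way, dots should brighten relative to the old line at matched haze. If they don't, suspect the PEST directly impairing binding or array loss in the new pool, and check by transfecting in the original construct.

Longer term, I'd drop the PEST and sort for dim cells or use a weaker promoter. If you need rapid turnover, a faster-maturing fluorophore such as mNeonGreen will reduce the dark fraction, but won't stop bound protein being degraded.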